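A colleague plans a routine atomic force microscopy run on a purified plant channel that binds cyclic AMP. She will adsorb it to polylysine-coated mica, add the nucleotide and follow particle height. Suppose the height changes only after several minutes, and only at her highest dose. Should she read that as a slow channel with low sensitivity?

Such traces come from protein stuck to a surface, so they reflect the preparation too. On polylysine, the ATP-gated channel rat P2X4 can look slow and insensitive, yet it responds in seconds on KCl-treated bare mica at pH 7.4 with caged ATP. Surface, pH or delivery may be responsible. For her channel, this is a risk to test. She should compare one batch on coated and uncoated mica, matching buffer, dose, delivery and scanning, with no-ligand controls. If only the coated sample lags behind independently measured activity, she should reduce or replace the coating. If both lag, she should check pH, delivery and activity, then try a bilayer.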